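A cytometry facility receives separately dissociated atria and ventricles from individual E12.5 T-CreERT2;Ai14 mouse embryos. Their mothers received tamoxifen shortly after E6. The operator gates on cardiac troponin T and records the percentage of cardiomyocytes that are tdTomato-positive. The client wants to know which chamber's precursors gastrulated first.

**1. T expression climbs while this dose remains active. What follows?**

Later precursors carry more Cre, so expect their descendants to be positive roughly three times as often. Counting by cytometer preserves that bias.

**2. Would treatment a day before T starts help?**

Waning drug and weak Cre would yield few positive events, without guaranteeing that they represent early cells.

**3. Which samples should the client send?**

The client should send litters treated progressively later. Compare positive cardiomyocytes divided by all cardiomyocytes between each embryo's chambers. The chamber losing positives first had the earlier precursors.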